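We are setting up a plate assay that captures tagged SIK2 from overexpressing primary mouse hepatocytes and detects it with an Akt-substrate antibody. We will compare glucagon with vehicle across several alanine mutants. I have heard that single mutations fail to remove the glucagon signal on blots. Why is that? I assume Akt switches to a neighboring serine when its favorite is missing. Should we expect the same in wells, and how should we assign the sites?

Yes, expect it in wells. The Akt-substrate antibody detects several sites on overexpressed hepatocyte SIK2, and a well pools their signals just as a band does. The glucagon-induced signal survives single substitutions and disappears when three or four sites are mutated together.

No switching is needed to explain this. The likely reason, which remains unproven, is that the antibody's motif overlaps that of the PKA-substrate antibody, so it also accepts PKA-type sites lacking the arginine five residues upstream. Nor should you assume that Akt is responsible. On endogenous hepatocyte SIK2, this antibody's signal rises with glucagon but not with insulin, although insulin activates Akt.

Here is how I would proceed.

1. Keep every candidate whose single mutant still responds. A positive well does not show that the mutated serine was unphosphorylated.
2. Map the responsive sites by mass spectrometry of SIK2 from treated and untreated cells. Include partial matches to the Akt motif among your candidates.
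3. Confirm them on endogenous SIK2 with site-specific antibodies validated against the matching alanine mutants. Ser587 shows why: it responds to glucagon on overexpressed SIK2, but not consistently on the endogenous protein.
4. Test the kinase separately with inhibitors or knockouts, using known substrates to show that each intervention worked.
5. Build triple and quadruple mutants from the responsive sites. Express them as near the endogenous level as you can, and put them on the same plate as wild type and the singles, each with and without glucagon.
6. Measure total captured SIK2 in parallel wells. After subtracting blanks, divide phospho-signal by total, then subtract the vehicle ratio from the glucagon ratio for each construct.

Choose the combination whose induction falls to background as your assay's negative control, and assign as native glucagon targets the sites that you confirmed on endogenous SIK2.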